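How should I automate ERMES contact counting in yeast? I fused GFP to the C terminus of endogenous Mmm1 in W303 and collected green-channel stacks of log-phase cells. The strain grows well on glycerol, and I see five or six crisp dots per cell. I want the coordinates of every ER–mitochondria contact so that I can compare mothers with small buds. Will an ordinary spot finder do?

Add a mitochondrial matrix marker and check every dot against it, slice by slice, accepting those that touch the organelle's edge. In about a quarter of cells, C-terminally tagged Mmm1 makes foci away from mitochondria, without detectable ERMES partners. Healthy growth and ordinary counts can hide this, and one such dot could give a bud a contact it does not have. Ideally, confirm dots with a second subunit, and report the fractions of dots rejected and cells affected. Better still, image tagged Mdm12 or Mdm34 with the marker. Call your existing data "Mmm1 foci."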